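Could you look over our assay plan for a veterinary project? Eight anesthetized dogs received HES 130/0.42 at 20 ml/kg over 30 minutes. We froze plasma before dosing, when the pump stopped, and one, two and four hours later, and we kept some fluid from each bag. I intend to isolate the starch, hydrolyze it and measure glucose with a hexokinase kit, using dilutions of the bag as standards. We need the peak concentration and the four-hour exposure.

Add a total-glucose assay, and use it from the pump-stop sample onward. Hexokinase detects only unsubstituted glucose, so your standards work only while circulating starch has the bag's degree of substitution (DS), the fraction of glucose units carrying hydroxyethyl groups. DS rises in the body, probably because lightly substituted material is cleaved and cleared first. This happens while the pump runs, so expect most of the rise to precede your peak sample.

1. Digest the plasma with hot alkali, precipitate HES with ethanol, hydrolyze it with acid and neutralize. Treat the bag standards identically.
2. Assay every hydrolysate with both hexokinase and o-toluidine, which also detects substituted glucose. Include glucose standards to obtain unsubstituted glucose, U, and total glucose, T.
3. Measure U/T for the bag and compare it with 1 − DS₀, where DS₀ is the starting substitution. Your label implies 0.58.
4. Spike ice-cold blank plasma with bag fluid and process it immediately. The assays should agree here. Never use the pump-stop sample to check agreement or rescale them, because that would erase a real difference.
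5. Report o-toluidine HES concentrations throughout, and calculate peak and exposure from them.
6. Calculate DS = 1 − U/T from the glucose values before conversion to HES. The ratio of o-toluidine to enzymatic HES is (1 − DS₀)/(1 − DS).
7. Test the change from bag to pump stop separately from later drift. To see the onset, sample future dogs during infusion.

Plan for o-toluidine to read roughly 15–30% higher from the peak through four hours. That range rests on limited pig evidence, so let your paired readings establish the size and timing in dogs. Agreement in spikes alongside disagreement after dosing supports a changed polymer. The calculated DS adds no independent confirmation, since it comes from the same readings.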